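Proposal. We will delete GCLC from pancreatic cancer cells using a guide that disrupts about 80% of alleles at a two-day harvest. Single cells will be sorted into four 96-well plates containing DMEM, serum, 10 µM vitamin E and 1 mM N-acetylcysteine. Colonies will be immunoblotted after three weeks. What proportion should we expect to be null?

Review. Reviewers often question editing efficiency, but this guide is ample. My concern is that the supplements are borrowed from knockouts of neighbouring genes. Lesions in one pathway can kill differently, and when protection doesn't match, the survivors no longer reflect the editing rate.

Vitamin E supports GPX4 knockouts and N-acetylcysteine supports xCT knockouts, both of which die by ferroptosis. Cells lacking GCLC can instead die largely by apoptosis, with neither additive helping. You may get few nulls or none, and wrongly blame the guide.

I recommend fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol from sorting onwards. Glutathione by itself can sustain four days of growth while giving almost no colonies, and the ethyl ester is unproven as a replacement. Even supplemented nulls clone poorly, so promise no percentage, and retain slow colonies. Because experience elsewhere is mixed, keep one plate in the proposed medium and compare the yields of confirmed nulls.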